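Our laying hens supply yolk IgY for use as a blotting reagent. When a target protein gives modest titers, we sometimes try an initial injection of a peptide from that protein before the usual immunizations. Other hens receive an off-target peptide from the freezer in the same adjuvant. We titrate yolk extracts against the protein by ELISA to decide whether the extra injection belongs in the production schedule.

1. **Always prime a concurrent set of hens with adjuvant only.** An off-target peptide can lower later titers about threefold, making a useless injection look productive. The evidence is slight and comes from mice, so this set is how we check it in hens.

2. **Keep that set even if the off-target peptide passes screening.** Lack of homology and silence after priming do not establish that it is inert.

3. **Give all birds identical protein injections.** Priming should be the only difference. Include buffer-primed birds to measure the adjuvant's effect.

4. **Compare log10 titers by ANOVA with Tukey intervals.** Use one value per hen, since her eggs are not independent. Fold change is 10^difference.

5. **Adopt priming only if it beats both adjuvant alone and the off-target peptide.** If it matches adjuvant alone while the off-target birds lag, record suppression by the control. Repeat if intervals are wide.

6. **Test the final yolks against both peptides.** Antibodies to the control may appear late, and priming may shift specificity without improving total titer.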